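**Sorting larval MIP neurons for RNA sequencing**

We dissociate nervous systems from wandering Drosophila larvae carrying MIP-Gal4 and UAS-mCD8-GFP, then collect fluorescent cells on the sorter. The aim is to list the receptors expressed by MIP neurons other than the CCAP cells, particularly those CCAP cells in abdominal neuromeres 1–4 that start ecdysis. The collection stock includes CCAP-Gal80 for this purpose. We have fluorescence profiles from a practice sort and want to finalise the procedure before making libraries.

A cell enters the sorted pool whenever its unblocked Gal4 makes enough GFP to cross the gate. Exclusion therefore depends on having sufficient Gal80 in that cell, whatever the promoter is called. CCAP-Gal80 leaves residual MIP-driven GFP in the CCAP neurons of neuromeres 1–4, so their receptors could end up on our list.

1. List the markers of the unwanted cells by segment, because each offers a possible source of Gal80. In neuromeres 1–4, these cells express CCAP, MIP, allatostatin CC and both bursicon subunits.
2. Build collection stocks with Pburs-Gal80 and, separately, Burs-Gal80. This is the most important change, because both suppress MIP-Gal4 in those cells more completely than CCAP-Gal80 does. Pburs has the narrower pattern, so try it first.
3. Account for what the replacement misses. The CCAP/MIP neurons of neuromeres 8–9 are mapped as bursicon-negative and should remain fluorescent. To exclude them too, try keeping CCAP-Gal80 alongside the bursicon line. This combination is untested and needs its own validation.
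4. Stain intact wandering larval nervous systems from each stock for CCAP and GFP, since dissociation destroys positional information. Inspect every relevant neuromere. Excluded cells should show CCAP without GFP, and wanted cells must stay green. Use MIP-Gal4 itself, because suppression of CCAP-Gal4 does not establish suppression of our driver.
5. Run each candidate on the sorter beside a sample without Gal80 and a nonfluorescent parent. The preference for bursicon lines comes from qualitative staining and may vary with the insertion, so check the separation on our instrument. Simply raising the gate could discard dim target neurons.
6. Sequence the stock that passes these checks, and interpret its transcripts alongside the images. CCAP reads could reflect either incomplete suppression in neuromeres 1–4 or missing coverage in 8–9, and the staining helps distinguish the two.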